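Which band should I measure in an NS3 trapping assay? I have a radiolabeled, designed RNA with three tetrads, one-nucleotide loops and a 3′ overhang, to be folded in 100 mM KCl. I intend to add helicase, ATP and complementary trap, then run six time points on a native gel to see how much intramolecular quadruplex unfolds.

Your duplex can arise from two folds, one single-stranded and one built from several strands. With NS3 and this design, plenty of duplex appears as the multistranded form declines, yet the intramolecular band doesn't measurably drop. Subtracting trap-only duplex won't fix that, since NS3 disrupts more multistranded RNA than trap does.

Divide every band by its whole-lane total, slow bands included, from time zero, with and without enzyme. Credit NS3 only with intramolecular band loss beyond trap alone. If that band holds level, write "no detectable net intramolecular unfolding."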